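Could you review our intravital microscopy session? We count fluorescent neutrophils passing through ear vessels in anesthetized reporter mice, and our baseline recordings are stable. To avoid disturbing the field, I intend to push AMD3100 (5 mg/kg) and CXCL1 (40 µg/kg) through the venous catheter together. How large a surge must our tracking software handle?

Allow for roughly 10 to 14 times as many circulating neutrophils, at most about twice a single agent's effect, but redesign the infusion. A joint push at these doses can cause rapid death, even in wild-type animals.

Deliver AMD3100, flush the catheter, and let 20 minutes pass before delivering CXCL1. Mice have tolerated that spacing.

Support for this hazard is limited and inconsistent across labs, so test the sequence in a few mice under your anesthetic. Monitor breathing throughout, with humane stopping criteria set in advance.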